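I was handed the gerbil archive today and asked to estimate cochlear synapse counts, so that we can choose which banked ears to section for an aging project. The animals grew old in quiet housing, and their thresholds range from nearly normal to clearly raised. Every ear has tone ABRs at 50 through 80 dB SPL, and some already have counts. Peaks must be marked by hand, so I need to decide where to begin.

My instinct is to mark the big 80 dB peaks, since they should be least affected by outer hair cell trouble. Yet in mice with broad loss, wave 1 amplitude at 60 dB predicts counts better despite that trouble, beats slopes, and about equals the best envelope following response. I will start at 60, once I have seen that it is measurable in the worst ears. I cannot assume this carries over to gerbils, so I will regress the existing counts on 60, 70, and 80 dB amplitudes separately and let error in held-out animals decide.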